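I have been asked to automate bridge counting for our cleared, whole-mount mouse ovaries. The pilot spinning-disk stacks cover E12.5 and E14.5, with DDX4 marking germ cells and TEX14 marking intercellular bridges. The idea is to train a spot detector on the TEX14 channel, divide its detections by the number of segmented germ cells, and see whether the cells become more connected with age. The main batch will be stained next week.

Before training anything, I need to ask whether a young bridge would appear in that channel. Often it would not. TEX14 arrives gradually, marking about half of RacGAP-positive bridges at E12.5 and about nine in ten at E14.5. A flawless detector could therefore report a near doubling with no change in connectivity.

So I will add RacGAP to the main batch, keep z-steps at 0.5 µm or less, and annotate the training images with TEX14 hidden. The target is any RacGAP ring or bar joining two germ cells. I will check detections in three dimensions, because midbodies and remnants also stain.

Only afterward will the script read TEX14, accepting patches as positive. I must not filter for colocalization, which would discard the same young bridges.

For each ovary, I will report RacGAP bridges per germ cell as abundance, and their TEX14-positive fraction as maturity. The expected fractions rest on limited evidence, so I will measure ours at both ages. The pilot counts get labeled "TEX14-positive bridges."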